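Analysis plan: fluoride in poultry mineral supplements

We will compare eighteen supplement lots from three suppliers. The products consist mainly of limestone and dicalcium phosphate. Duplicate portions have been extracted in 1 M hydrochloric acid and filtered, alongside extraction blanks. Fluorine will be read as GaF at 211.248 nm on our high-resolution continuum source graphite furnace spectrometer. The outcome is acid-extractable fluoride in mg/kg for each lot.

The natural first choice would be to vaporize hot, to break down calcium salts, and calibrate against aqueous standards. We will instead use only enough heat to form GaF efficiently. Calcium that is harmless near 1300 °C can cost about a fifth of the signal at 1600 °C, probably through CaF formation. Phosphate's overlapping spectrum also strengthens with heat and raises readings. Aqueous standards correct neither error.

1. Extracts will be diluted toward 0.1 mg/L fluoride, which also eases acid suppression. The gallium blank, potentially around 0.03 mg/L, will limit dilution.

2. Palladium–zirconium modifier (5 µg palladium) and 30 µg gallium will be pretreated at 1100 °C on a zirconium-coated platform. After cooling, we will inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate.

3. Pyrolysis will be at 500 °C, since fluorine losses become substantial above 700 °C.

4. We will scan vaporization from 1000 to 1600 °C with a standard and each supplier's extract, then fix it just above the temperature of maximum signal, probably at 1300 °C. Because the expected biases rest on limited evidence, we will check recovery with and without calcium and phosphate at our own concentrations.

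5. Spectra must show the gallium line near 211.20 nm, confirming excess reagent. Dense background structure will prompt further dilution. Any phosphate reference used for least-squares correction must be free of fluorine.

6. Each extract will be measured with and without 0.1 mg/L added fluoride at equal dilution, staying below about 0.4 mg/L. From integrated absorbances, c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). This corrects sensitivity but leaves spectral overlap. Repeated blanks will monitor carryover.

7. We will multiply c by the dilution factor and extract volume in liters, then divide by sample mass in kilograms. Identically extracted portions will be checked by fluoride electrode, which should agree if the extracted fluorine is all fluoride.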